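A microbiologist would naturally assume that blood serum either kills a strain or doesn't. Yet a probiotic E. coli that dies in serum after growing in rich broth can multiply in it after growing on glucose and salts. The reason is unknown, but broth alone can make the strain look too safe.

Someone plating brain organoid slices might similarly expect attachment to depend only on the coating. However, fresh slices stick where slices left floating for days can fail, possibly because their cut surfaces have healed. No common mechanism is implied, but both outcomes depend on how the material was kept beforehand.

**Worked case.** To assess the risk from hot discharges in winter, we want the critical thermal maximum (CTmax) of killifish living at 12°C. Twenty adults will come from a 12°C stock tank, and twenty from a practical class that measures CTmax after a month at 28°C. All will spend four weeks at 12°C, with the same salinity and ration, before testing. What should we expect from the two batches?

A shared final treatment is being applied to animals with unlike pasts, and states acquired earlier may still be present. The former tank stands where the broth or the floating period stood, and the heating trial where the serum or glass did. We should therefore doubt that the batches will agree.

The size and sign are facts about killifish. Expect the class fish to tolerate about 1°C more, and to have lower metabolic rates. They may acclimate slowly to cold, remain hardened by their earlier trial, or both. Cold experience has no detectable counterpart effect on warm tests. Pooling equal batches only halves the error, and overstates the winter safety margin.

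Base the estimate on the cold stock, and in future book cold measurements before the warm class. If reuse is unavoidable, start with six to eight weeks at 12°C. That interval is untested, so look for a plateau in spare fish with the same history, using new individuals each time. Compare the histories separately at each test temperature before combining any data.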